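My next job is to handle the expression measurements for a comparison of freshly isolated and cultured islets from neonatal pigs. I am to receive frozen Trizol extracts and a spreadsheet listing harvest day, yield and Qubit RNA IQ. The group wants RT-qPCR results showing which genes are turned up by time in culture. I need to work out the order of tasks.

I could sort the spreadsheet by IQ and start pipetting, but that score can pass badly degraded RNA from these islets. I should assume that anything from day 0 or 1 is degraded until I see otherwise. Acinar RNase might be responsible, though my problem is the same whatever the cause: RNA condition would differ along with time in culture. There is also some evidence, not much, that the falsely reassuring samples amplify poorly. I could end up calling a gene induced because its starting sample was damaged.

So I need Bioanalyzer RNA integrity numbers (RIN) before any cDNA. Next I'll run a reference gene from equal amounts of RNA across the quality range, plot uncorrected Ct against RIN, and reject samples from the point where Ct turns upward. The groups that remain must also resemble each other in integrity.

What if no fresh extract survives? Then I can't deliver a dependable fresh-versus-cultured result. I'll tell the group so and begin the comparison at a later harvest that passes, with day 3 a reasonable choice.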